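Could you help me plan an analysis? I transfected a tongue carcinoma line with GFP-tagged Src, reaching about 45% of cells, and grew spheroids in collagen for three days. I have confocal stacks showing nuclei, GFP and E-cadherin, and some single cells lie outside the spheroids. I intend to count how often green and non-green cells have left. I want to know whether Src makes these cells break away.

Your counts need a baseline from separate spheroids transfected with GFP alone. The non-green cells share junctions, matrix and medium with the Src cells, so they may respond too. If they do most of the leaving, your planned comparison will say that Src holds cells in place even when it drives detachment.

1. Prepare Src and GFP-only spheroids side by side, matching their size and the fraction transfected.
2. Record every cell as green or non-green, and as interior, edge or detached.
3. In each condition, calculate D = detached cells/cells counted for the whole population, the green cells and the non-green cells.
4. Subtract D(all, GFP-only) from D(all, Src). This answers your main question. Use subtraction because the controls may shed nothing.
5. Make the same subtraction for non-green cells to estimate the effect on neighbors. Then do it for green cells, remembering that their response includes any influence from the cells around them.
6. Repeat all three comparisons for junctional E-cadherin with fixed imaging settings, comparing edge with edge and interior with interior. Never scale the signal to nearby non-green cells. Add vimentin and N-cadherin, since partly mesenchymal cells can keep their E-cadherin.
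7. Measure circularity, 4π × area/perimeter², which drops as strands grow out. Spheroid area and blots may barely change.
8. Work out the differences for each independent transfection, and let their spread in a pilot set your replicate number. Report the overall effect before saying which cells carry it.

Evidence for such neighbor responses is mostly qualitative, and the mechanism is unknown. A non-green cell may also have lost the plasmid or express it faintly. To check, mix separately labeled, never-transfected cells with each kind of transfectant and score the labeled cells. Until then, call any excess of non-green escapers consistent with an effect on neighbors.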